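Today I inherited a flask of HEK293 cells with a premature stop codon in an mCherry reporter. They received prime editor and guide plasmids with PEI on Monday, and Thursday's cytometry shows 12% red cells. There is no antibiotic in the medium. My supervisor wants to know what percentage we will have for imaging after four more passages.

The natural forecast is a little above 12%, since edits are inherited and leftover editor keeps working, but that assumes red cells keep pace with the rest. Mine probably absorbed the most PEI and DNA and will fall behind. I should warn my supervisor to expect a drop.

Using p/[p + (1 − p)2^d], with p = 0.12 and d as doublings lost, I get about 6% for d = 1. That is only a scenario, because the evidence is slim and the mechanism inferred. I will run cytometry every third day and quote the level where it stops moving.

If it sinks, I will sort and rest the cells, then follow equal mixtures of red with dark, and red with parental, for twelve days. Flat ratios would clear the edit. Selecting one flask for the reporter's linked marker will check silencing.

If we need more red cells, I will try a milder reagent, then a puromycin-selectable piggyBac editor under CAG instead of CMV. Should that edit weakly after a week, I will blot for the editor before touching the guide.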